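A well seeded with one mammary cell can look empty yet contain a small, productive clone. Counting only visible growths therefore undercounts progenitors that make small clones, as replating every well reveals.

Genome software can likewise discard a real large deletion because sequencing depth across it fails a preset test. A patient with two damaged gene copies then resembles a carrier. Both rules demand something that one class of true cases can lack.

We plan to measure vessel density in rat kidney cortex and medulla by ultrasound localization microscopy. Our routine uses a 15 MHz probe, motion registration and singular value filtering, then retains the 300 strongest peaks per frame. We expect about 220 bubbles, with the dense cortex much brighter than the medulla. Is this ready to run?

Match the parts:

| Case | Requirement | Likely casualty |
|---|---|---|
| Culture | Visible growth | Small clones |
| Genome | Preset depth drop | Large deletions |
| Kidney | Top 300 peaks | Dim medullary bubbles |

Clutter and noise probably take places too, so the medulla could look falsely underperfused. Faint layers can disappear in capped rabbit eye maps, but in kidney this remains a suspicion.

Test it first, because exceeding the expected bubble count does not make a cap safe. Reconstruct one recording with only the cap removed. Coherent medullary vessels emerging above an avascular background would implicate processing. Uncapping also admits false localizations, so for measurement, filter residual tissue signal and subtract the avascular region's intensity standard deviation before localizing, with no cap that frames routinely reach.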